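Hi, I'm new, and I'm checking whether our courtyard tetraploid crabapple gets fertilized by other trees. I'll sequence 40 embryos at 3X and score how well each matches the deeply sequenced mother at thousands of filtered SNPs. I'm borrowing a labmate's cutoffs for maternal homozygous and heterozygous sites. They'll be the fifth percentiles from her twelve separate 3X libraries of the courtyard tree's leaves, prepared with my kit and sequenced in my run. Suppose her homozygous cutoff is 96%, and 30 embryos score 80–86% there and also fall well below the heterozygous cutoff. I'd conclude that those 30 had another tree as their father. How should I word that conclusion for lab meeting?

The useful test is whether an embryo could score that low without an outside father. Crabapples can make clonal seed, and some can self. A clonal embryo should score like the leaves. Selfing reshuffles the mother's alleles and can lower the heterozygous score, but where all four of her copies agree, she has only one allele to pass on. Neither route explains mismatches at 14–20% of her homozygous sites.

Shallow sequencing is the next candidate. At 3X you will often miss an allele in a tetraploid, which makes heterozygous sites noisy, but missing reads does not create new alleles. The leaf libraries also share your depth, kit and run, so the cutoffs already reflect that sampling and ordinary sequencing error. Maternal sites wrongly called homozygous should be rare with deep coverage and would lower the leaf scores too. A fifth percentile from twelve libraries is imprecise, which would matter for an embryo at 95%, but hardly for one ten to sixteen points below the cutoff.

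Stray DNA fits poorly as well. Seed coat is maternal and would pull scores toward the mother. Read misassignment within the run should also affect the leaves. A trace of endosperm or foreign DNA in a clonal embryo could add some new alleles, but would leave maternal heterozygosity largely intact, whereas your embryos fall well short on both measures. That combination is what pollen from a different genotype predicts.

If those are your results, you can confidently say: "Thirty of 40 embryos (75%) were fathered by another tree. They match the mother at only 80–86% of her homozygous sites, against a 96% cutoff from her own leaves sequenced the same way, and also fall well below the heterozygous cutoff. They carry alleles she lacks, which neither selfing nor clonal seed explains."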